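Dear student,

Biodegradation tests are supposed to show whether microbes digest a material. One follows the fall in dissolved carbon in sludge, and can flatter a polymer, probably because its fragments cling to solids without being digested.

Infrared estimates of hydrogen bonding can be too generous as well. They follow the shrinking band of unbonded amide, which radicals in certain irradiated samples also shrink, probably by gathering neutral molecules around them. Each method gives a decline just one explanation.

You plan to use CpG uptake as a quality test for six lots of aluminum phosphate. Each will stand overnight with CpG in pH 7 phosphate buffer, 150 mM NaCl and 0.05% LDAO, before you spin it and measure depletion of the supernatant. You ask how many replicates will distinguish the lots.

Your score is also a decline, and replication cannot remove a second contribution to it. Like the vanished carbon or the weakened band, missing CpG may overstate your chosen process. These negatively charged lots should bind little, so you could be ranking noise in a detergent effect.

LDAO at 0.05% can draw CpG out of neutral saline, apparently by precipitation, leaving no visible trace and affecting aluminum-free controls too. Other groups' results are mixed, so spend your first run on aluminum-free triplicates with and without LDAO, held overnight and spun. If recovery drops with detergent, remove it. Then see whether measurable uptake remains, and choose your replicate number from the scatter under those conditions.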